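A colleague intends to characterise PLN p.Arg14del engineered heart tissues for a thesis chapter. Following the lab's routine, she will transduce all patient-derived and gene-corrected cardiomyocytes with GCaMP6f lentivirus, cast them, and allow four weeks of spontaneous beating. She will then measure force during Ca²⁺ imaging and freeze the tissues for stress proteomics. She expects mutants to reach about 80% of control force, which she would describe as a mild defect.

The plan cannot support the word "mild", because every mutant tissue will have received something that partly rescues it. Prolonged GCaMP6f expression raises force in this model compared with empty virus, and it brings down several metabolic and endoplasmic reticulum stress markers. Both of her disease readouts would be affected.

Her expectation is reasonable for tissues being imaged, whereas sensor-free mutants manage only around half of control force. She should not use that gap as a correction factor, since differences in setup, age and viral exposure could account for some of it.

She needs her own matched comparison. Each differentiation of both lines should be divided into transduced and untransduced arms, initially with eight tissues apiece, and this should be repeated in independent batches. All should be measured at one age on one rig, with common pacing and external Ca²⁺.

The chapter should base its proteomics and its fractional force loss on the untransduced arms, and present the Ca²⁺ recordings separately as findings in sensor-expressing tissue.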